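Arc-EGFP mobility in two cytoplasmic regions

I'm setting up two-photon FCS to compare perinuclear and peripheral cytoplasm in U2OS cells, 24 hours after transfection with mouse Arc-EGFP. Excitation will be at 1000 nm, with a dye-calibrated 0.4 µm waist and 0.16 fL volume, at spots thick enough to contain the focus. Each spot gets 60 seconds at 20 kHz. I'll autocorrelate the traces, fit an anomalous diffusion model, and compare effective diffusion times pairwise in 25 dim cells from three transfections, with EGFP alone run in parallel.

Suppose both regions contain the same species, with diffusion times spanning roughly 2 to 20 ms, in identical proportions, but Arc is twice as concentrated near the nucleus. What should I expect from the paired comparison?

We can split the correlation curve into height and shape. Concentration sets the height, while the species' diffusion times, proportions and relative brightnesses set the shape. If we double every species together, their weights stay the same, so even an approximate anomalous fit should return the same effective time.

Could acquisition distort that? We sample every 50 µs, forty times faster than the fastest diffusion time, and record for 3,000 times the slowest, so both ends are well covered. Thin peripheral cytoplasm could truncate the focus and alter the decay, but we have chosen spots that contain it.

Bleaching could also shorten apparent residence times. To create a regional difference, though, it would have to act unequally, and at the same power we give the same species the same dose per crossing. Local depletion might be somewhat greater at the periphery, but enough to matter would show as a drifting intensity trace.

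We should therefore expect paired differences scattered around zero, with a diffusion time ratio near one and similar anomalous exponents. The perinuclear spots should show about twice the count rate and apparent particle number, and half the background-corrected correlation amplitude.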